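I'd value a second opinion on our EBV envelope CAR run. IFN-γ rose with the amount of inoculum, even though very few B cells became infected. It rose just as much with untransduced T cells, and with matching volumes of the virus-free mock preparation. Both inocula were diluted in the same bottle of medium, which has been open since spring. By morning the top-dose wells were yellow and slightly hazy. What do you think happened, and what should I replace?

My best bet is bacterial contamination of the shared medium. More inoculum would mean more bacteria and bacterial products, which can drive IFN-γ independently of the CAR or EBV. That fits both controls and the yellow, hazy wells.

This assumes the top-dose wells received the most of that bottle. If you topped every well up to the same volume with it, suspect something shared by the virus and mock stocks instead, such as the producer cultures, serum or concentration buffer.

To find the source, look at a hazy well at 400× under phase contrast. Then incubate the old medium and each undiluted stock separately in antibiotic-free broth at 37°C for two to three days, alongside a broth-only control. If nothing grows, test them for endotoxin and the cells for mycoplasma, although neither alone explains the haze.

After sampling, discard the bottle, the diluted inocula and the plate, and clean the incubator tray. Replace any opened supplements that went into that medium, and thaw fresh cells if yours were fed from it. Keep the stocks only if they test clean, since filtering won't remove endotoxin.

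This run can't tell you about CAR specificity or virus titre. Before repeating it, try top-dose mock on untransduced cells overnight in fresh medium, and check infection separately on B cells alone.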